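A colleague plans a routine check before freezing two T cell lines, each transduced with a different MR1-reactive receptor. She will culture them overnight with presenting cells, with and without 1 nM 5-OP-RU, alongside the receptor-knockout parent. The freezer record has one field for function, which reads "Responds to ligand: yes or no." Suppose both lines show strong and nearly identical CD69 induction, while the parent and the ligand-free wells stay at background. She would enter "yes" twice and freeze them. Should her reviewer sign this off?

A hasty review would wrongly reject this check because the two overnight responses match. Such a match is a problem when someone takes it to mean equal ligand sensitivity. In transduced T cell lines, MR1-reactive receptors that are about tenfold apart at 4 hours can give the same CD69 after a night at a single dose.

Her record, however, asks only whether each line responds, and an overnight coculture answers that. Whether a weaker receptor draws level through CD69 accumulation or through a saturating dose, it has still recognised the ligand and signalled. Even a tenfold difference between her receptors would leave both entries unchanged.

Her controls support the statement she intends to make. Background CD69 in the ligand-free wells shows that the induction needs ligand, and background CD69 in the parent shows that it needs the introduced receptor. The assay is suitable as designed. With those readings, the reviewer should sign off, and she should enter "yes" for both lines and freeze them.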